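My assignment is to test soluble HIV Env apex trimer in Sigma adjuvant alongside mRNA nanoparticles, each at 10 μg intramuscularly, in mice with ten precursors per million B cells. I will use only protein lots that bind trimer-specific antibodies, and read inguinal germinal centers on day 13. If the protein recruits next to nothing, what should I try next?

A misfolded stock would be everyone's first guess, but the binding check screens that out.

What strikes me is that two very different materials get identical handling. Whichever is further from its preferred conditions will look worse than it is. Some RNA polymerases that favor mild acid seem weak simply because they are screened in another enzyme's alkaline buffer.

My borrowed buffer is the route. Muscle suits mRNA, whereas this protein formulation is known to barely prime rare precursors there, so I could end up redesigning an antigen that already works.

The same dose does prime intraperitoneally, so that comes next. I'll mix 10 μg in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, inject it intraperitoneally, and take spleens on days 8 and 13. I'll add an intraperitoneal positive control at 100 precursors per million, and count intramuscular protein purely as a route control.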